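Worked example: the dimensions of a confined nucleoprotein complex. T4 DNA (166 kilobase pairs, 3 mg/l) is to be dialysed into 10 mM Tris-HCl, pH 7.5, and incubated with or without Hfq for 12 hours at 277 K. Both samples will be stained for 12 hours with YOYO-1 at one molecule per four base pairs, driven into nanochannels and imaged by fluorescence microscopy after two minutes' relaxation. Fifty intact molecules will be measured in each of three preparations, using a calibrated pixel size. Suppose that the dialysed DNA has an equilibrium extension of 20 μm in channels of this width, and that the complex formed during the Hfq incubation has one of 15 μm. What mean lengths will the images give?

Let's imagine our lengths come out wrong despite intact molecules, calibrated pixels and three agreeing preparations. We would look for something that changed every molecule after the stated extensions applied, and staining does exactly that.

T4 DNA has a contour length of 166,000 × 0.34 nm, or about 56 μm. One YOYO-1 per four base pairs is near saturation, giving up to 41,500 bound molecules. Each bis-intercalator adds roughly 0.5 nm, so we gain about 20 μm, or 35–40%. In a given channel, extension scales approximately with contour length. Changes in charge and stiffness may modify that increase, but are unlikely to cancel it.

Next we ask whether the Hfq complex survives unchanged. It spends 12 hours with a tightly binding cationic dye that lengthens and unwinds its DNA, which could alter Hfq binding and bridging. Hfq could also limit dye uptake. Our protein-free sample reveals neither effect, so we cannot assume the dye cancels out of the ratio.

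We should expect roughly 27 μm for the DNA, instead of 20 μm. The complex would measure roughly 20 μm, instead of 15 μm, if it takes up the same dye and keeps its compaction, and closer to the stained DNA if Hfq is displaced. Its exact value needs a test. To recover the original dimensions, we should stain much more sparsely, perhaps one dye per 20–50 base pairs, and extrapolate a dye series to zero for both samples.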